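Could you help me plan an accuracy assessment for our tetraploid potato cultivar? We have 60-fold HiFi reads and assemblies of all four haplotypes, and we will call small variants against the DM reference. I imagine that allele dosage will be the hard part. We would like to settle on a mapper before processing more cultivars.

Most people would reach for Winnowmap2 and a confident-region mask. However, reads from sequence missing in DM can map confidently inside that mask, costing more accuracy than tetraploidy does. Begin with minimap2: despite their parity in humans, expect lower F1 from Winnowmap2. Support for this is limited, so compare them.

Next, simulate 10-fold and 30-fold reads from your haplotypes. Call variants before and after retaining only reads originating mostly in regions that align one-to-one in all four. If precision rebounds and no longer falls with depth, you have confirmed mismapping.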